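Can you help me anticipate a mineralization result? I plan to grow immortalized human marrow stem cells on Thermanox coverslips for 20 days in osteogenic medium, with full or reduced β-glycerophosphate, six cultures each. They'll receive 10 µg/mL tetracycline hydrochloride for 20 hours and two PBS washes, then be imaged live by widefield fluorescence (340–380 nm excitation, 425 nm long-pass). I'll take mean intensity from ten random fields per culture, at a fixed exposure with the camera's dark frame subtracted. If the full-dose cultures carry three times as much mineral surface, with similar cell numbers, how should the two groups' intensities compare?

My first thought is that three times the mineral surface should bind roughly three times the tetracycline. But the intensity ratio only follows if everything else in the field is nearly dark, and subtracting a dark frame removes only the camera's offset and dark current.

I wonder about the cells, which have NADH fluorescence under this excitation and can retain some tetracycline. With similar cell numbers and two washes, that should be a fairly small, shared contribution beside well-labelled mineral. I doubt it would dominate.

The coverslip worries me much more. Thermanox is a polyester that fluoresces strongly under near-ultraviolet excitation, with broad blue emission that a 425 nm long-pass filter admits. Widefield imaging collects that light from the whole thickness of the plastic, across every pixel, whereas the mineral is thin and patchy. The background is the same in both groups, but an added constant does not cancel in a ratio.

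If I call the background B and the reduced-dose mineral signal S, I am measuring (B + 3S)/(B + S). To get even 2.8, B must be only about a tenth of S. If B equals S, I get 2, and if it is ten times S, I get about 1.2. Those figures are illustrative, but I expect the plastic to rival or exceed the field-averaged label, and it will also limit the usable exposure.

So I expect the full-dose cultures to be far less than threefold brighter, and quite possibly barely distinguishable from the others. I would grow them on glass, after confirming attachment and mineralization, and subtract the signal from tetracycline-treated, non-mineralizing cultures. If Thermanox must stay, I would image a wet blank coverslip first, try an emission band around 520 to 560 nm or a red label such as alizarin complexone, and subtract a matched blank. Only with that background controlled would I expect a ratio near three.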